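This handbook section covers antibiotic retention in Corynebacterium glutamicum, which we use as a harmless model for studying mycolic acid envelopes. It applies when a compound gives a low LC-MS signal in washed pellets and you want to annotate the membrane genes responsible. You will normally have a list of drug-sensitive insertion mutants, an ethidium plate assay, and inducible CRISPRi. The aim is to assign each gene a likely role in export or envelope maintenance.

Most people first confirm that CCCP increases ethidium fluorescence, then try it on their compound. However, the dye can respond while a pumped compound does not. A null, even at matched density and timing, means only that no CCCP effect was detected and cannot justify an ATP-driven annotation. This warning comes from one mycobacterial drug and transporter pairing, so verify the following starting conditions in Corynebacterium.

1. Retain proton-driven candidates alongside other families, and check that silencing each increases drug sensitivity. A gene discarded now never gets tested.
2. Induce CRISPRi for 18–24 hours. Run a non-targeting guide and non-hit family members to reveal nonspecific effects.
3. Split the depleted cultures and treat one portion with paraformaldehyde for one hour, using 4% for LC-MS or 2% for ethidium. This halts pumping while preserving major envelope faults.
4. Check that CCCP increases ethidium only in unfixed cells and that a known wall defect increases it in both portions. Otherwise, the comparison is unreliable.
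5. Incubate with 20 µM compound for four hours and wash twice cold. Normalize signals to an internal standard, then correct for dose and biomass with A = pellet signal / (initial medium signal × optical density).
6. Find R = A(depleted) / A(undepleted) within each portion, since fixation alters the baseline. Across independent cultures, elevation above one in live cells alone suggests export. Elevation in both suggests a barrier defect, although export may coexist.
7. Measure calcein AM accumulation as a second permeability check. Losing a selective pump should not change it, but dyes cannot replace the compound measurement.
8. Supply a guide-resistant copy and any operon partner, comparing active and predicted inactive proteins at similar expression. Reversal by only the active copy shows that activity is required. Score accumulation, because inactive protein may improve growth.

Annotate exporters as putative, since direct transport remains unproven. Overlapping pumps can conceal a knockdown's effect, and compounds whose uptake or breakdown requires metabolism are unsuitable for the fixed comparison.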